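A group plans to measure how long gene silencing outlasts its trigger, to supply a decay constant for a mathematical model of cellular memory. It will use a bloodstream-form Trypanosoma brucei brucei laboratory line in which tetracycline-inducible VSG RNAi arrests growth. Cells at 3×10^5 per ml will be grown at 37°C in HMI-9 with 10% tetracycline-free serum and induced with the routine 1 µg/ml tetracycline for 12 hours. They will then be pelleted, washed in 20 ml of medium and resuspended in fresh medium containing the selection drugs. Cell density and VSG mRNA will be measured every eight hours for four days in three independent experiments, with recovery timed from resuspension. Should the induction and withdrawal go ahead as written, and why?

The clock starts at resuspension, so I need the trigger to end there too. Otherwise, continued induction will be counted as memory.

I can set aside the serum, since it is tetracycline-free, and the selection drugs, which simply maintain the constructs. Eight-hour sampling could miss a very fast decay, but should describe recovery over days. Cells that escape RNAi could eventually take over, although rare variants would not readily explain an early, population-wide return of VSG mRNA.

That leaves withdrawal. If I suppose that 100 µl remains with the pellet, the 20 ml wash dilutes 1,000 ng/ml about 200-fold, to 5 ng/ml. Carrying 100 µl into a 10 ml culture dilutes it another 100-fold, to 0.05 ng/ml. That looks reassuring, but it counts only drug in the liquid. Tetracycline also enters cells and may be released afterwards, and these systems can respond to concentrations around a nanogram per millilitre. The routine dose is therefore probably a large excess, chosen to switch expression on with no thought of switching it off.

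I don't know that enough drug would linger, but nothing planned would reveal it. Density and VSG mRNA would look the same under residual induction as under persistent silencing, and three replicates would reproduce the same bias. Since the decay constant is the whole purpose, I can't accept that ambiguity.

I would not go ahead as written. I would first titrate tetracycline to the lowest dose giving full knockdown and arrest at 12 hours, then use that dose with three washes. As a check, I would follow the inducible hairpin or other trigger transcript after withdrawal, using a vector-specific assay, to establish when its production subsides. I expect recovery to be as fast or faster under these conditions. I am confident that the change is worthwhile, though unsure how large the original bias would have been.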